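Can a stronger stimulus give a weaker result? Fly geneticists warm larvae to switch on a gene that starts DNA replication in salivary glands. The customary 37 °C gives a later, more ragged start than 35 °C, probably because nuclei recover unevenly from heat's interruption of transcription.

Microbiologists use ultraviolet light to test whether soil bacteria can be induced to mutate. A heavy dose may reveal nothing where a light one gives many mutants, probably because too few survive. In both cases, the treatment that drives the response can also spoil it.

**Exercise**

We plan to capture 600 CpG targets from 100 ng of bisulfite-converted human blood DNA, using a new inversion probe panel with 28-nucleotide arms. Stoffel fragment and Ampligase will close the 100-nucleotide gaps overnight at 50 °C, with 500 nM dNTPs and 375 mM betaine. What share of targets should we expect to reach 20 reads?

**Solution**

The supply that drives synthesis has been fixed without trying less, and useful output often peaks before drive does. Here dNTPs correspond to the heat or light, and correctly filled circles to the response. Those circles compete with empty and chimeric ones, so a forecast based on polymerase speed may be far too hopeful.

In this system, 500 nM can give few or no inserts, leaving hardly any targets covered. Displacement of the ligation arm is one untested explanation. Laboratories' results are mixed, so check.

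Start at 5–50 nM for 16 hours at 50 °C, whatever the enzyme's Km suggests. Sequence a pilot at 5, 50 and 500 nM, and among conditions rich in inserts, take the one covering most targets. Even then, expect only about half of this unbalanced panel to reach 20 reads.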